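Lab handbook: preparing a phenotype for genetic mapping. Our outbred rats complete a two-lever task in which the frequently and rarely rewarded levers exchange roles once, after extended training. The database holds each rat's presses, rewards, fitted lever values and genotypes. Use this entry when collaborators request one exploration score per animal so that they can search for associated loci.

Exporting the overall fraction of lower-value presses could send collaborators after habit loci labelled as exploration loci. After reversal, such presses mostly land on the previously preferred lever. Late trials are affected too, because habit can trail value relearning by dozens of presses.

1. Supply the lower-value rate from the pre-reversal plateau, using pre-choice values. Habit and value agree there, so this phenotype is cleaner.

2. List post-reversal lower-value rates towards the old and new levers separately, with denominators. An excess towards old alone suggests habit or slow relearning.

3. Fit all presses hierarchically with P(old) = logistic(βΔQ + κΔH), using old-minus-new differences in value Q and trace H. Start traces at zero and update H ← H + η(c − H), with c = 1 if pressed, otherwise 0. Estimate η to capture slow habits. Export β (lower means more random) and κ (higher means more habitual).

4. Before mapping, run simulated rats differing only in κ, then only in β, through our schedule and pipeline, because these steps are unvalidated. If they look alike, label the phenotype "lower-value choice rate" and explain that any locus could reflect either trait.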